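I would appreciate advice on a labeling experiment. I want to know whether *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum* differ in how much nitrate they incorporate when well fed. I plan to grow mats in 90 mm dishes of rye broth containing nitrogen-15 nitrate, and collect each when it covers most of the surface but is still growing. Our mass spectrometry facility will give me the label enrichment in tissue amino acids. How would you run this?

The enrichment you measure builds up as a mat draws on labeled nitrate and on the broth's unlabeled nitrogen, and that supply changes quickly. About half the free amino acids are gone at 20% coverage, and hardly any remain at 80%. Mats gain mass even then, though whether they live on stored reserves or broth proteins is unsettled. Both *Phytophthora* species incorporate far more nitrate in old, depleted cultures, while *Py. ultimum* incorporates it at similar rates early and late. Your planned harvest could thus hide much of the contrast you want. I would proceed as follows.

1. Prepare one batch of broth and pour about 19.7 ml per dish, assuming a 90 mm inner diameter. That is 3.1 μl per mm², or roughly 3 mm deep. Keep some uninoculated, and expect it to contain about 3 mM free amino acids.

2. Put one plug in each dish, and set up spares.

3. Use a pilot to find when each species reaches 20% coverage, a mat about 40 mm across. Allow around one day for *Py. ultimum*, two for *Ph. infestans* and three for *Ph. mirabilis*. Make this your main harvest. For a depleted comparison, take other dishes at 80% coverage, about 80 mm across.

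4. Above all, save broth from every dish you harvest, since a vigorous plug can run ahead of schedule. Remove protein with sulfosalicylic acid and run the samples and reference on an amino acid analyzer.

5. Look for about 1.5 mM early and 0.03 mM late. Half-depleted *Phytophthora* still uses little nitrate, but the point where that changes has not been pinned down, so treat 40–70% remaining as a provisional early window.

6. Report each species' residual concentrations beside its enrichment.

This procedure is workable, although it has not been shown to beat harvesting by time or size alone. Drop early cultures that fall below the window, and send the accepted mats to the facility.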